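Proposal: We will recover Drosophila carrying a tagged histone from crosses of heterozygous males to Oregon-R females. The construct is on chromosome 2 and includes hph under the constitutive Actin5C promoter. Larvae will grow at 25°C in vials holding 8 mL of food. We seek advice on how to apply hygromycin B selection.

Review: Selecting at ordinary rearing temperature brings to mind a difficulty with markers that depend on an inducible promoter's background activity. That activity probably sometimes makes too little enzyme to protect the animal. With Hsp70, it can suffice for G418, puromycin and blasticidin, yet leave hph carriers to die unless they receive repeated 37°C shocks during development.

That difficulty requires a promoter waiting to be induced. Actin5C is already active at 25°C and is not a heat-shock promoter, so warming the vials should offer no benefit.

Proceed with ordinary selection. Soak 160 µL of aqueous drug, at 50 times the final concentration, into each vial for 48 hours. Use the customary dose series to find the lowest concentration that kills all Oregon-R and spares carriers, then rear the crosses at 25°C throughout.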